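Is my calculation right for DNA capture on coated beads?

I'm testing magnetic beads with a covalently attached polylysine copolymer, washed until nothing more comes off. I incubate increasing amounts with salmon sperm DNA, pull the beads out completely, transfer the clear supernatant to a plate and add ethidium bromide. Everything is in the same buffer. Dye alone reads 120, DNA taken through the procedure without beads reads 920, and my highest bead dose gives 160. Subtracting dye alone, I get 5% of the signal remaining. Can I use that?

Yes, your subtraction is appropriate. With sample S, dye alone B and the DNA reference D, the calculation is 100 × (S − B)/(D − B), which gives 100 × 40/800, or 5%.

A single dye blank becomes misleading when a polymer shares the well with ethidium and quenches it. That can happen with soluble polyplexes, where the real background drops below dye alone and binding looks more complete than it is. Those assays need a polymer-plus-dye blank for every dose.

Your polymer is anchored to beads that you remove before adding the dye. None reaches the plate, so it cannot lower the background, and your samples and reference can share one blank. Apply the same formula to the other doses and see where the curve flattens.

Provided your readings lie within the linear range of a DNA standard curve, you can report that about 5% of the input stayed in solution and about 95% was removed at the highest dose.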